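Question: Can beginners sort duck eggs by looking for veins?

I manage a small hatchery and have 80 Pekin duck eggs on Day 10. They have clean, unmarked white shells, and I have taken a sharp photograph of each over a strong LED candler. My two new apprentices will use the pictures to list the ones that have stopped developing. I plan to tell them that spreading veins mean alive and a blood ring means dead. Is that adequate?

Best answer: Yes, that suits your eggs. Trouble arises with photographs of dark or speckled shells, where hidden veins can get a living embryo scored dead and a crisp air-cell edge is the better guide. Unmarked white shells transmit light well, and a living duck embryo has obvious veins by Day 10.

Go ahead with your rule, adding a category for clear eggs, which are infertile or died very early. Retake any unclear picture, and candle the rejects yourself before removing them.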